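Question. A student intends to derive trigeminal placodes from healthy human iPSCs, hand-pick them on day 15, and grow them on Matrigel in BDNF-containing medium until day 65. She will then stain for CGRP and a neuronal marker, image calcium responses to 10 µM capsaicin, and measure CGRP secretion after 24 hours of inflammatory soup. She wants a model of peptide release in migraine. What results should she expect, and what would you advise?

Model answer. Immaturity is the usual concern with stem-cell neurons, but day 65 is comfortably past the 55 days that this preparation needs.

More important is that the precursors are purified long before they finish developing. A cell's eventual type can depend on continued input from other cells nearby. Wherever that is so, selection changes the identity of the product as well as its purity.

Hand-picking leaves behind the flat cells that surround each placode, and these probably provide an unidentified cue for peptidergic fate. The direction of the change cannot be deduced, but in this system it is known: isolated placodes become non-peptidergic nociceptors. She should expect neurons with little or no CGRP, a poor response to 10 µM capsaicin, and no useful soup-evoked secretion. She might wrongly decide that iPSC-derived trigeminal neurons cannot model peptide release.

She should keep the flat cells, since neurons matured among them retain CGRP and release it on stimulation. On day 15 she should dissociate the complete culture gently with Accutase, then seed 200,000 total cells/cm² on Matrigel in maturation medium containing 2 µM forskolin. Forskolin itself stimulates release, so soup and vehicle wells must contain the same amount. Prepared this way, most neurons should stain for CGRP, about half should respond to the capsaicin, and soup should raise secretion roughly three- to fivefold.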